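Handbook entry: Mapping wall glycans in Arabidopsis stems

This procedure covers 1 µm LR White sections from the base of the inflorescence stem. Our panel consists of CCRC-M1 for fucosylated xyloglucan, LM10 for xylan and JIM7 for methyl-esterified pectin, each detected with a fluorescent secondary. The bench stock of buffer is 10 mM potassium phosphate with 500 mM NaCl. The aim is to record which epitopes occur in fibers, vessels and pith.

The bench stock suits CCRC-M1, but LM10 and JIM7 need 100 mM NaCl for their washes and secondary dilution. At 500 mM, LM and JIM antibodies can bind inconsistently, probably because salt weakens their hold on the glycan. A wall rich in epitope may then look nearly empty.

1. Make two bottles of 10 mM potassium phosphate, pH 7.2. Include NaCl at 29.2 g/L (500 mM) for CCRC-M1 and at 5.84 g/L (100 mM) for LM10 and JIM7.
2. Put the two groups on separate slides so their buffers cannot mix.
3. Include known positive tissue and no-primary sections, because less salt may mean more background.
4. Block and apply primaries as usual. Matching the buffer at this stage is a reasonable precaution.
5. Use the matching bottle for every buffer wash, since loosely held antibody can be rinsed away.
6. Dilute the anti-rat secondary in the 100 mM buffer. The bound primary sits in this solution for the entire incubation.
7. Hold each antibody's buffer constant across stems and report it, so comparisons remain meaningful.

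If only the rat antibodies, LM10 and JIM7, are faint, test salt before replacing their secondary. Bright labeling by mouse CCRC-M1 does not show that the buffer suits them. Label replicate adjacent sections and both controls at each concentration, with identical lots, dilutions, times and exposure.

Recovery of specific signal at 100 mM means the earlier labeling needs repeating. Positive tissue that is faint in both buffers calls for checking the secondary and primaries. A faint stem beside a bright positive at 100 mM has few accessible epitopes, although the polymer may be masked or modified.

This advice rests on limited practical experience. Some antibodies may tolerate high salt, and 100 mM has not been shown to be optimal.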